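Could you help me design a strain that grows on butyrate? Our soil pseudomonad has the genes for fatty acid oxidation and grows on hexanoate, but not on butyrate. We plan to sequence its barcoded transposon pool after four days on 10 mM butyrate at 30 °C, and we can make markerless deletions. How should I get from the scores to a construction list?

You'll be scoring single changes against competitors that mostly stand still. That makes slight growth look spectacular and leaves combinations untested. Your top repressor's deletion could thus barely grow, while you discard a modest hit that it needs, probably because the two restrain different pathway steps.

Screen valerate, hexanoate and a glucose control too. List every regulator with butyrate fitness above 1 and a t-score above 4. Favour one that scores strongly on a related acid but not on glucose, and sits beside catabolic genes that score negatively. Build in-frame deletions of the winner, that partner and both in your first round, since the partner may do nothing alone. The evidence is only one repressor pair, so compare all three with the parent in replicated growth curves, and keep a single if it matches the double.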